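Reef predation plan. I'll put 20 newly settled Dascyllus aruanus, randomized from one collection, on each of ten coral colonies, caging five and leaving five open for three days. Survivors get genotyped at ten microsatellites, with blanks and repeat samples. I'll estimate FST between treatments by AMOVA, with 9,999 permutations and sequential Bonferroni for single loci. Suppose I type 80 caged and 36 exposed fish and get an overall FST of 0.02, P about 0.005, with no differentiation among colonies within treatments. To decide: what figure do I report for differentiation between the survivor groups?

The groups are unequal, so could 80 versus 36 produce an FST of 0.02 by itself? The smaller sample will miss more rare alleles and give noisier frequencies. That would matter if I were comparing raw allele counts or using an uncorrected measure of frequency differences. AMOVA, however, estimates variance components using the actual sample sizes and allows for the differences expected from sampling. With no real differentiation, its estimate scatters around zero, including slightly negative values, whether or not the groups are equal. Rare alleles also contribute little to a multilocus estimate, and 36 fish still supply 72 gene copies per locus.

The permutation test covers the same issue. Each shuffle divides the 116 fish into groups of 80 and 36, so the imbalance is already built into the null distribution. P of about 0.005 means that only around 50 of the 9,999 shuffles gave a value at least as large as mine. Cutting the caged group down to 36 would just discard information.

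The rest of the design supports taking the estimate at face value. Fish were randomized from one collection, blanks and repeats check the genotyping, and the lack of differentiation among colonies within treatments gives no sign that one odd colony is driving the result. Sequential Bonferroni applies to the ten single-locus tests, while the overall estimate is one test and needs no such correction.

I'll report the figure without adjustment: FST = 0.02 between caged and exposed survivors (AMOVA, ten microsatellites, n = 80 and 36, P ≈ 0.005, 9,999 permutations). This is small but statistically significant differentiation, with about 2% of the genetic variance lying between treatments.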